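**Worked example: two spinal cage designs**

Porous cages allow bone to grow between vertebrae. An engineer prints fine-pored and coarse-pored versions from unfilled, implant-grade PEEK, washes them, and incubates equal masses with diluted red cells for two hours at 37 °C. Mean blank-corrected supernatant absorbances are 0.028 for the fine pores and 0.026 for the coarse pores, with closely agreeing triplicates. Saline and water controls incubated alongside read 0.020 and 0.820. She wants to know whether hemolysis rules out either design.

Before interpreting a short incubation, ask whether the specimen will go on changing its medium. Degradable silicate ceramics do, as can composites containing them. Such materials may pass early yet lyse many cells by the next day, so they are compared at 1 and 24 hours, with separate controls for each time. Unfilled PEEK neither dissolves nor exchanges ions appreciably, and it contains no reactive filler. The standard reading applies.

Subtract the saline control from the sample, divide by the difference between the water and saline controls, and multiply by 100. For the fine pores, this gives 100 × (0.028 − 0.020)/(0.820 − 0.020) = 1.0%. For the coarse pores, it gives 0.75%.

The low saline reading shows that the cells stayed in good condition. Both designs fall below the conventional 2% limit, well short of the 5% above which a material is called hemolytic. The engineer reports both as non-hemolytic in a two-hour assay and chooses between them on strength and bone ingrowth.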